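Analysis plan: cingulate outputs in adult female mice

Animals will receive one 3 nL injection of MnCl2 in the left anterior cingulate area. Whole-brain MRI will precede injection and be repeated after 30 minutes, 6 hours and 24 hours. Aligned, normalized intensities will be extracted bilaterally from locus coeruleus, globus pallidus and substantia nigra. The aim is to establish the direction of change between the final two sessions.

Hypotheses will follow continuing supply, because transit at approximately 5 mm/h finishes well before 6 hours and leaves distance uninformative. We predict that the locus coeruleus, although farthest, will enhance early and decline as the injection site empties. We predict further gains in pallidum and nigra, possibly relayed through the striatum.

Enhancement, defined from mean intensity as 100 × (S(t)/S(30 min) − 1), will be compared between sessions using a mixed model with a random animal effect. Because prior evidence is limited, tests will be two-sided and source fading will be verified.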